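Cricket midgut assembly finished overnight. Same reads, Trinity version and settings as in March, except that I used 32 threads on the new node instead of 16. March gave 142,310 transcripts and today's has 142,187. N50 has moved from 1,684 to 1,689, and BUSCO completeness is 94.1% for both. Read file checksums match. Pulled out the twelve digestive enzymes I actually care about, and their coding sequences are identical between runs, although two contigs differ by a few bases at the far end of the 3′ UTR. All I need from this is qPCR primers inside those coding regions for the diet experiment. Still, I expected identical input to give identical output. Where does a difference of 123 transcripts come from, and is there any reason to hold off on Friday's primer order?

Go ahead with Friday's order. Your twelve coding sequences are identical in both assemblies, so the primers would be the same whichever you used.

Trinity is not fully deterministic. Parallel steps can process sequences in a different order, so ties between equally supported paths get broken differently, mostly affecting weakly covered transcripts, minor isoforms and contig ends. Changing the thread count can contribute, but even two runs on 16 threads can differ. A shift of 123 transcripts is under 0.1%, and with BUSCO unchanged and N50 barely moving, it is ordinary variation between runs. The few bases at the 3′ ends, where coverage tails off, fit the same explanation.

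Note which assembly you designed from and keep that FASTA for your methods.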